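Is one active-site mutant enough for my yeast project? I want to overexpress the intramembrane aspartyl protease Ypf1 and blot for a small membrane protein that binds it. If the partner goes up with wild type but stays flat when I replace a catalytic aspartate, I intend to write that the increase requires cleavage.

Aspartate substitutions can cost a protease binding as well as activity. In overexpressed mammalian SPPL2c, they weaken Frey binding and eliminate its increase, seemingly by removing protection from degradation. An inactive PAL-motif mutant still increases Frey.

Ypf1 might share this behavior, so add a PAL mutant with both aspartates intact and confirm that it cannot cut a known substrate. Compare it with vector, wild type and your mutant in replicate, at matched expression. If it still raises the partner, don't credit cleavage. Until you have that comparison, claim only a requirement for the aspartate.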